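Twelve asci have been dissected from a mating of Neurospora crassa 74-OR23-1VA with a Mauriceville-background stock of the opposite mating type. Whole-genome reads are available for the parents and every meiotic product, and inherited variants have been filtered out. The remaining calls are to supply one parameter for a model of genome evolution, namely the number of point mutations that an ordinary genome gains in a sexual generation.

An ascus descends from two nuclei that undergo repeat-induced point mutation (RIP) before they fuse. A change fixed in either nucleus segregates 2:2 and stays linked to that parent's markers. Its origin is therefore recoverable.

Let n(p,k) count these changes, once per ascus, for parent p in region k, where the regions are duplicates, their 400 bp flanks, and the rest. If the pipeline recovers a fraction f(k) of simulated mutations, then:

R(p) = [sum over k of n(p,k)/f(k)] / 12.

Pooling yields the mean of the two R values, which represents a proficient genome only when both parents perform RIP. Mauriceville (FGSC2225), however, has a defective rid gene, and a proficient mate apparently cannot compensate. Its rate should be only a few percent of the proficient rate, so the mean falls to roughly half the value the model needs.

Use R for the proficient parent alone, and state the deficient rate separately. Because the deficiency rests on limited evidence and may be partial, verify each stock's rid sequence and look for clustered transitions in its repeats. Add other proficient crosses before treating the parameter as typical.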